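It is easy to read "two-photon bleaching rises with power cubed" as a law, and to reject fast imaging accordingly. Many dyes are at least that sensitive, but fixed DAPI excited near 590 nm goes no higher than the square, for unknown reasons.

Similarly, a methyl NMR signal normally moves upfield when a molecular shuttle's ring arrives beside it. Attach a porphyrin to the ring and it moves downfield, probably owing to folding, so success resembles failure. Each rule makes a newcomer seem like its predecessors.

**Worked case**

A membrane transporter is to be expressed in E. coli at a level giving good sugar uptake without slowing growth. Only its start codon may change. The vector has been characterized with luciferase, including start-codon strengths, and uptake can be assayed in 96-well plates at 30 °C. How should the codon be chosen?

Here too the available numbers describe a predecessor: luciferase stands where the other dyes and plain rings stood. Trusting it could select a "weak" codon that burdens the cells, or exclude a "dead" one that works well. Neither parallel tells us which.

Even in an identical vector, start-codon strengths can vary severalfold and change rank between genes, probably because of mRNA folding and neighbouring starts. Amplify the transporter with NNN at its start, verify the mixture by sequencing, and measure uptake and biomass against the parent. A hundred colonies give about a 99% chance of a hit if any three codons would do. Sequence the winners, rebuild them and test again.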